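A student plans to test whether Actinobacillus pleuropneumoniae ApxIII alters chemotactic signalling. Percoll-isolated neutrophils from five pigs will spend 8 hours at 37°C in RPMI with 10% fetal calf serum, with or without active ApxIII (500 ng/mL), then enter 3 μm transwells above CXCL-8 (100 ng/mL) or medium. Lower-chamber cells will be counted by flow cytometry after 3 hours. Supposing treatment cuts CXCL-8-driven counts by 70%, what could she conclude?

ApxIII is a pore-forming toxin that kills pig neutrophils, and a transwell count depends on cells being alive and able to crawl. Eight hours at 500 ng/mL, roughly 4 nM, is likely to kill or cripple many before they meet CXCL-8. A 70% fall would therefore show only that fewer cells arrived, and cell death could explain all of it with no specific change in signalling. The medium-only wells cannot settle this, because few cells cross there anyway.

She should measure viability and absolute cell recovery after exposure and after migration, then find a dose and shorter exposure that leave membranes intact. Reduced CXCL-8-directed migration with normal random movement under those conditions would support altered chemotactic signalling.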